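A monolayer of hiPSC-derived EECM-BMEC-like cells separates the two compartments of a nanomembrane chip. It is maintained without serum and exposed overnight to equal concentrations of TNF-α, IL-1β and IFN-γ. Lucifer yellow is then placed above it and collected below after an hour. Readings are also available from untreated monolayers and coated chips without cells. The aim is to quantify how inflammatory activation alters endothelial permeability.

With input concentration Ci and little accumulation below, the amount crossing area A in time t is Ps·Ci·A·t. This equals the collected concentration Ct times its volume V, so Ps = Ct·V/(Ci·t·A). Cells and membrane resist passage in series, giving 1/Pe = 1/Ps − 1/Pm, where Pm is the cell-free value.

That step assumes continuous coverage. If a fraction f is bare, there are parallel routes, and approximately Ps = (1 − f)·Pc + f·Pm, where Pc describes covered regions. Because Pm greatly exceeds Pc, modest cell loss can dominate the signal. One reading cannot determine both f and Pc, so coverage must be established independently, by inspecting the entire live membrane under phase contrast beforehand.

The dose must therefore keep f near zero. Customary ng/ml doses are unlikely to do so, since these layers can lose cells at 50 to 100 pg/ml per cytokine. Test 0, 1, 10, 25, 50 and 100 pg/ml, confirming activation with ICAM-1 and retention with nuclear counts. Expect activation near 10 and barrier breakdown near 25, although these landmarks derive from only one line.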